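Does a protein care what your mutation was for? Take ThsA, a bacterial enzyme that destroys the metabolite NAD+ when signalled. Damage its sensor pocket and you expect silence. In leaves, you can get an active enzyme and dead tissue, possibly because the sensor also kept it switched off.

Or take a fungal protein that a plant recognises as foreign. Cut off its unusually long predicted export signal, and recognition can vanish, perhaps because you also took something that kept it stable or recognisable. Both designs count on a part having just one job.

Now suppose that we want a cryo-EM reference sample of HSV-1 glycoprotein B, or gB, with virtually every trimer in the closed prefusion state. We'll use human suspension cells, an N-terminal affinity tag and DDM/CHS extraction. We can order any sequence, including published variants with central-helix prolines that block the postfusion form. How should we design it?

Before you break that helix, count its jobs, as you should for the sensor or the export signal. It stands straight after fusion, but it also stands straight in the closed trimer. A proline probably penalises both. Our plant examples only warn of a surprise; the particular fact here is that H516P traps gB in an open, primed intermediate. You'd have a uniform reference for the wrong state.

So keep residues 31–904, extract at pH 8, and leave out the prolines. That alone gives about 80% closed trimers. For the rest, tie together positions that are adjacent when closed and part on opening. The disulfide S392C/A527C pins domain II to the central helix and gives only closed particles. Confirm the sealed apex by three-dimensional classification, and image wild type alongside, because the cross-link distorts the loop at 392.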